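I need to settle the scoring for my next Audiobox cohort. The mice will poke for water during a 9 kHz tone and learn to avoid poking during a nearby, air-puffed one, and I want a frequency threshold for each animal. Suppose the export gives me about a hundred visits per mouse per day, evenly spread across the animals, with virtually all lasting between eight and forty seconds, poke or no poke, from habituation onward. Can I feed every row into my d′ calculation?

I would hesitate if there were a sharp cluster of pokeless visits lasting only a second or so. Keeping those gives more false alarms and a higher threshold than dropping them, and I would then report both versions. But with stays starting at about eight seconds, brief visits are essentially absent, and there is nothing for a cutoff to separate. I will use every row, count pokeless punished-tone visits as hits and pokeless safe visits as false alarms, and read each mouse's threshold from its d′ curve as usual.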